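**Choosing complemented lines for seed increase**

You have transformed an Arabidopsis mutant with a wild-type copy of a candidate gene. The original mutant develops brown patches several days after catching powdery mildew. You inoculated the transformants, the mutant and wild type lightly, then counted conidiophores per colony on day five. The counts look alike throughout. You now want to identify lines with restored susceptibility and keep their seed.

A quick reading would call every line complemented, including any with a silent transgene. The untransformed mutant also scored like wild type, so these counts cannot demonstrate rescue. Mildew needs living cells, and light inoculation can make necrosis so late and weak that day-five colonies are unaffected.

**Remedy:** Retest with a heavy inoculum, a later harvest and counts per leaf area.

1. Inoculate three-week-old transformants, mutant and wild type together at about 100 conidia/mm². Check deposition on agar-coated coverslips among the pots, and leave some plants uninoculated.
2. On day seven, take at least ten leaves per line, each from a different plant. If a pilot shows different lesion timing, harvest about three days after onset in the mutant.
3. Photograph the leaves and measure their green, yellow and brown fractions. Confirm that the mutant formed lesions well before harvest and that uninoculated plants have none.
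4. Stain with trypan blue. Count mature conidiophores in five random fields of about 0.16 mm² per leaf, including dead or empty fields.
5. Since colonies merge, calculate conidiophores/mm² = total count ÷ (number of fields × field area). Use plants as replicates and repeat with an independent inoculation.
6. Run a parallel set at about 1 conidium/mm², measuring hyphal length through day four and conidiophores per colony on day five to detect earlier resistance.

**Decision:** Select lines that sporulate like wild type only if the untransformed mutant sporulates clearly less in the same run.

**Limits:** These settings rest on one mutant, and density's separate contribution is uncertain. To check it, compare genotypes per area at 1, 20 and 100 conidia/mm² on both days five and seven. Reduced sporulation alongside necrosis does not prove that necrosis causes the resistance.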